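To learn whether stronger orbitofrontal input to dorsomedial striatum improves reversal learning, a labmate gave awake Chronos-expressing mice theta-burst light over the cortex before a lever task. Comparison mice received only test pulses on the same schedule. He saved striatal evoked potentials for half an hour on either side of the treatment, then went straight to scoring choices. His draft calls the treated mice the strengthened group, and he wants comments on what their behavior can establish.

The group's label is the weak point. Theta-burst potentiates in slices and some awake circuits, but here it probably leaves responses near control levels. Unchanged learning would then say nothing about strengthening, and altered learning would need another explanation.

He should open the recordings first. For each responsive electrode, he should express peak-to-peak amplitude as a percentage of mean baseline, minute by minute. He should then average within mice, subtract the comparison group's change, and report a confidence interval. If that interval sits tightly around zero, the behavioral experiment has not tested his hypothesis.

Substituting 5 Hz to ask the opposite question is unlikely to help, since it also does little here. Five minutes at 60 Hz should produce marked depression, making it a useful positive control and a candidate for studying weakening. It also slows mice afterward, so he must track movement before interpreting lever presses.

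Support for these predictions is limited, and findings vary between labs. His own recordings should decide what the groups are called.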